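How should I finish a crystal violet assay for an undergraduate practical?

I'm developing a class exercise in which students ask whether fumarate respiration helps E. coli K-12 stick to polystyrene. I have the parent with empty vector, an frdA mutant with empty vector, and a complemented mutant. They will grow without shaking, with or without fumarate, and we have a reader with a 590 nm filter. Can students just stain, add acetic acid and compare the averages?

Have them examine the wells before any acid goes in, and give them two more strains.

Cells attach both around the meniscus and across the base, where oxygen is scarce. Fumarate may help mainly the latter group. An empty plasmid can thicken the meniscus ring so much that an otherwise twofold response disappears into the noise once both deposits share one solution. Nobody knows how general that vector effect is, so check it in your K-12.

1. Add the parent and mutant without plasmids. They test the role of frdA directly and show whether the vector or antibiotic shifts the baseline.
2. Grow all five strains with and without fumarate, using 200 µL in detachable flat-bottom strips. Name the base as your primary measure beforehand.
3. Stain, rinse and dry. Take side and underside photographs, and grade ring and base individually. This is the step to insist on.
4. Where rings dominate or differ among strains, place 50 µL of 30% acetic acid on the base, avoiding the walls. Cover for 15 minutes without shaking. Move all of it into 50 µL of solvent in a clean plate.
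5. Give the original well 250 µL of solvent for 15 minutes, then move 100 µL to another clean well.
6. Read at 590 nm and subtract blanks handled identically. Multiply base readings by 2 × 50 and ring readings by 1 × 250, which are their dilution factors and extraction volumes.
7. Compare the strains' fumarate responses for base, ring and sum.

The two-stage extraction is unproven, so rehearse it before class. The first stage must strip the base without damaging the ring, and the sum should match duplicate wells extracted whole. Failing that, have students quantify their underside images. Verify complementation separately by measuring succinate production from fumarate.

If rings prove slight or the response is very large, your simpler plan will do.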